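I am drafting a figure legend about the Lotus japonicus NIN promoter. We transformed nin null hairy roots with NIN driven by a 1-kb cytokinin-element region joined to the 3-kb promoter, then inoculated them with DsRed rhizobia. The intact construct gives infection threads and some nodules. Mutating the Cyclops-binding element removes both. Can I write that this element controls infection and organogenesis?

That legend would assign the element a requirement in organogenesis that depends on your short enhancer. The 1-kb region barely supports nodulation. With about 5 kb, expect the same mutation to remove root hair infection threads while nodules still form.

Reclone the region as the 472-bp core plus roughly 2.4 kb upstream and 2.2 kb downstream. Fuse it to both the intact and mutated 3-kb promoters, and run these beside your present pair, with empty vector and wild-type controls.

Score threads and nodules separately as fractions of transgenic root systems. Count total and DsRed-positive nodules, and confirm infection by sectioning. Total minus infected gives the uninfected nodules, which demonstrate organogenesis without infection. Base the legend on the fragment whose intact version best restores every process.

If you have an infection-defective mutant that still makes nodules, cross-check the infection effect there. Limit your wording to hairy root transgenes, because deleting the native element reduces threads without eliminating them. Why the flanks help is unresolved, and 5 kb is not a proven minimum.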